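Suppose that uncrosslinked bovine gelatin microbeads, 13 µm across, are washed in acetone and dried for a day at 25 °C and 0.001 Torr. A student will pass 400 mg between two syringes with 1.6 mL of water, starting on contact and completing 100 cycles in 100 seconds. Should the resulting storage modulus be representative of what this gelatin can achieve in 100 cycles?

Heat damage is the familiar worry when drying a protein, but these beads dry at only 25 °C. Notice instead that a dry material must take up liquid during the same brief period in which it is worked. Drying history can change how readily a surface wets, and any delay then uses up part of the working time.

Here the history is high vacuum, and the allowance is 100 seconds. Porcine gelatin beads dried this way hydrate and gel more slowly, even without heat, probably because much of the shear arrives before they can stick together. For bovine beads this is only a suspicion, but it would give a low modulus and an undeservedly poor opinion of the material.

The student should therefore air-dry a thin layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Any vacuum-dried powder should be tested in triplicate, mixed immediately and after an hour in water. If resting raises the modulus, hydration was limiting, and the hour should stay in the procedure.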